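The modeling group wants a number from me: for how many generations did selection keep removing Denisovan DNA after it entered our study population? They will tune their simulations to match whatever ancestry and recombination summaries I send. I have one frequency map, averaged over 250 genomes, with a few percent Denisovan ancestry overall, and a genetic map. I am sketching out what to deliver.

Their answer will lean on my weakest data. Broad-scale correlations with recombination can come from early or later selection, whereas fine-scale ones point to prolonged selection on many loci. Yet for old, low-frequency ancestry, callers show little consensus at tens to hundreds of kilobases, and good consensus takes several megabases.

Worse, long tracts in low-recombination regions get detected preferentially. Depending on caller and posterior threshold, that could erase or invert a positive correlation. The simulations would then suggest that selection stopped early or changed direction.

So I'll regenerate the map with several callers, both thresholded and as posterior means, on a regular grid in genetic distance. I'll apply maximal overlap Haar wavelets per chromosome and get length-weighted correlations at each scale, with chromosome jackknife intervals. Map against map comes first, followed by map against recombination.

The modelers get only the scales that hold up, and should fit each version separately. I lack ground truth, so even agreement could hide a common bias. If only broad scales survive, I'll tell them that the duration is unresolved.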